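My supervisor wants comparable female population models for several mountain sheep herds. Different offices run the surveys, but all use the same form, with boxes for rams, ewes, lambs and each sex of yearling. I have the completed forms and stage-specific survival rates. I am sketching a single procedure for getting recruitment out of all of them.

An animal reaches the yearling box only if someone recognizes it as a yearling. Otherwise it usually lands among the ewes, even when it is male. A shared form does not make that error constant, so equally productive herds could show quite different lambs per ewe.

First I will compare recorded yearling females with half the preceding year's lambs times their survival, wherever coverage was similar. Frequent zeros or deficits would be a warning, though only circumstantial evidence. Matching male and female totals would not reassure me.

The essential step is to define R as lambs over the sum of ewes and yearlings of every kind, and then reproduce that sum inside each model. With lamb, yearling and adult survivals SL, SY and SA, and the coming survey's R, my recruitment entries are R × SL, 0.5 × R × SY and 0.5 × R × SA. The half selects daughters. In the first entry it cancels against a 2, because each surviving female lamb represents two nonbreeding yearlings, herself and a male, provided surveys meet both equally.

If any herd has reliably known ages from marking, I can simply use lambs per adult ewe there, applied to adults.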